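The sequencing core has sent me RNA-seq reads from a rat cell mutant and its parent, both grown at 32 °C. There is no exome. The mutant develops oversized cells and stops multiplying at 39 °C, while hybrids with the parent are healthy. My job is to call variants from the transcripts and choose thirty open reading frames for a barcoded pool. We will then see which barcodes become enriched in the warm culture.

A pool can only return a gene that I put into it, so my exclusions matter most. My first instinct is to pick unstable-looking substitutions in essential genes. But these cells could have lost a protein altogether and only need it at 39 °C. I must therefore keep truncations and give no negative weight to dispensability at 37 °C. RNA makes this harder, because nonsense-mediated decay can remove the very reads that would reveal a premature stop.

First, I will stain DNA, tubulin and actin after about a day at each temperature. Large cells with several nuclei would suggest failed cytokinesis, while a single enlarged nucleus would send me elsewhere.

Second, I will collect apparently homozygous or hemizygous variants missing from the parent, including missense changes, in-frame indels, stops, frameshifts and splice defects throughout each gene. I will also flag sharply depleted transcripts and check the candidates in genomic DNA.

Third, I will rank by involvement in the failing process and its neighbors, relaxing that criterion if the images are uninformative. A hit in an independent mutant would raise a gene. Having a paralog will not lower it, and normal abundance will not clear a missense allele.

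Fourth, the best functional matches go into the pool. I will share the other places between conserved substitutions in essential genes and truncating or damaging alleles in any gene. Heat-labile proteins are well established, whereas evidence for mammalian heat-sensitive nulls is narrow, so both deserve room.

Fifth, I will retest enriched constructs individually, requiring the wild-type version, but not the mutant, to restore growth and shape. A blot at 32 °C will show whether protein is detectable.

Last, I will isolate parental knockouts at 32 °C and compare them at 32, 37 and 39 °C. If they fail on warming and re-expression rescues them, the need for the gene depends on temperature.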